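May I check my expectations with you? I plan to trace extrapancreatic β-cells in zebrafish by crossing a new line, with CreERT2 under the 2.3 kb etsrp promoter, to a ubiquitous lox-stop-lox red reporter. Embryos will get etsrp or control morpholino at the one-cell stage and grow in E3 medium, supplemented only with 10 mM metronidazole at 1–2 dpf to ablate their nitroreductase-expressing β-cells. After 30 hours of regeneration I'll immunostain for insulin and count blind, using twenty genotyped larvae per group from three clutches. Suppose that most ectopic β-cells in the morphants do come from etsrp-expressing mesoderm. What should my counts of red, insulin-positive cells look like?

For a β-cell to turn red, its ancestor must have expressed CreERT2 and excised the stop cassette. My first thought is that a new line might recombine in only a fraction of cells, which would make you underestimate the lineage's contribution. But when I look at what would activate the Cre, the problem is larger than that. Your E3 contains only metronidazole, and CreERT2 stays largely outside the nucleus without tamoxifen or 4-hydroxytamoxifen. Metronidazole cannot substitute, so even an excellent line would give only occasional leaky recombination.

I would add roughly 5–10 µM 4-hydroxytamoxifen from late gastrulation to about 24 hours, covering early etsrp expression, then wash it out before ablation. Keep a vehicle group to measure leak. Efficiency then becomes worth measuring, so score labelled endothelium in control embryos and confirm that mesoderm is labelled in morphants too. If about 40% of the lineage recombines, for example, you could expect at most about that fraction of ectopic β-cells to be red.

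As written, the morphants will still have their ectopic insulin-positive cells, but counts of red, insulin-positive cells will be zero or nearly zero in both groups, even though most of those ectopic cells really came from etsrp-expressing mesoderm.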